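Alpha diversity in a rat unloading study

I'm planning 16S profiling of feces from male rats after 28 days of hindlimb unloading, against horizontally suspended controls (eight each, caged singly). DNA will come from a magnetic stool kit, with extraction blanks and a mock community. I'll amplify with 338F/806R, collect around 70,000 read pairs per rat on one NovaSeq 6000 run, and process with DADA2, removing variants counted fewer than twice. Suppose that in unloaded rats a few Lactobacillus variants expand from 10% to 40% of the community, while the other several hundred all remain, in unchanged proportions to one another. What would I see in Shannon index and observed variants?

I can work this out from the proportions. The other variants go from sharing 90% of the community to sharing 60%, so each falls to two thirds of its former relative abundance. True richness is unchanged, but evenness drops.

Shannon diversity splits into the entropy of the division between Lactobacillus and everything else, plus the weighted diversity within each part. In natural logs, the first term rises from 0.33 to 0.67. If I assume rough internal values of 1 for the few Lactobacillus variants and 4.5 for the remainder, the total goes from about 4.5 to 3.8.

Could limited depth make the rarer bacteria seem to disappear? Suppose roughly 50,000 pairs survive processing. The other variants then share 30,000 reads instead of 45,000. One initially at 0.1% drops from 50 reads to 33 and remains easy to detect. One at 0.01% drops from five to about three, and its chance of appearing at least twice falls from roughly 96% to 85%. DADA2 will lose somewhat more than that, because it needs enough evidence to distinguish a rare variant from errors. Still, a large richness drop would require much of the list to sit at just a handful of reads. With several hundred variants averaging around a hundred reads each, I expect losses to be confined to the rare tail. Those variants contribute very little to Shannon.

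I would therefore expect a clearly lower Shannon index in unloaded rats, by roughly 0.7 natural-log units or one bit, with observed variants similar or slightly lower. A dip of a few percent to perhaps ten percent could easily be hidden by variation among rats. I would compare at a common depth, check the rarefaction curves, and read the result as reduced evenness. Removing the Lactobacillus variants and rarefying the remainder equally should erase both differences.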